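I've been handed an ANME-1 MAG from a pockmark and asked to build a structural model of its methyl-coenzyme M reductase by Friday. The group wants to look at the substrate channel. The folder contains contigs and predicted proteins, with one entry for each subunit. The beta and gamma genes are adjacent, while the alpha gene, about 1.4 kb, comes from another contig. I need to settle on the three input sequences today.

I should search the raw DNA past mcrG against full-length McrA in six frames, and check the listed mcrA for flanking XerC/XerD-type integrases, before modeling anything. That gene is roughly 300 bases short and could be a separate truncated copy of unknown function. The operon's own alpha gene might be an unannotated stub at the contig edge.

If I find the stub and the integrases, I'll assume two probable loci and request PCR and sequencing to recover the operon copy. That would also test an arrangement known only from MAGs. Simply taking the listed proteins could mean modeling the wrong subunit.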